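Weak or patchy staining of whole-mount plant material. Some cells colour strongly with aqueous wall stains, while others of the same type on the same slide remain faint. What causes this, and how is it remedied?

The usual cause is uneven penetration through the cuticle. Aqueous dyes cross it poorly, so cells that are cut, abraded or torn stain strongly while intact neighbours stay pale, even with identical walls. Colour spreading inward from cut edges or broken bases is the giveaway. To check, nick some pale cells and restain them.

The remedy is to make access uniform. Add 0.01 to 0.1% Tween 20 or Triton X-100, vacuum infiltrate for about five minutes, and stain for longer in more dilute dye. If that is insufficient, pretreat with 70% ethanol or 3:1 ethanol and acetic acid for an hour to overnight, then rehydrate. Omit these treatments when cuticle permeability is itself being tested.

Next most likely is poor contact with the dye. Trapped air and clumping produce pale patches that follow bubbles or overlaps. Stain small pieces free-floating in plenty of solution with gentle agitation, and mount afterwards. A gradient across the slide instead suggests uneven exposure or rinsing, typically from drawing liquids under the coverslip. Time both steps and image promptly in buffer, since alcohol and glycerol can leach or alter stains such as toluidine blue.

Differences that survive these measures may be real, reflecting cell age, lignification or pectin esterification. Hand sections settle the matter, because they expose every wall directly to the dye.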